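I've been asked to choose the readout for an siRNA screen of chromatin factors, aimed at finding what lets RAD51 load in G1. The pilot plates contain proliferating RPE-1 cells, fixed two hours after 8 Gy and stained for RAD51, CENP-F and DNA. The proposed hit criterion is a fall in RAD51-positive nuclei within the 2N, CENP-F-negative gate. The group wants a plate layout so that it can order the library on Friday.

What else would lower that score? Cells irradiated in G2 or mitosis can divide and deliver two damaged daughters into the gate. If they supply the signal, any knockdown that delays division will look like a loading factor. A brief EdU label won't flag them, because their replication was already over.

So I need to validate the readout before we order. I'll run sham and 8 Gy wells with vehicle or nocodazole, from an hour before exposure until fixation. Starting at 50 ng/mL, I'll find the lowest concentration that accumulates sham mitoses without anaphases or telophases. Continuous EdU will remove early S cells, and I'll discard mitotic and 4N cells. I want about 200 G1 nuclei per condition in each of three runs, with each matching sham subtracted.

If the induced signal goes away while S/G2 foci remain, we would probably be screening for passage through mitosis, and I'll advise against ordering. If a usable signal survives, that becomes our readout, and the block goes into the plate layout.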